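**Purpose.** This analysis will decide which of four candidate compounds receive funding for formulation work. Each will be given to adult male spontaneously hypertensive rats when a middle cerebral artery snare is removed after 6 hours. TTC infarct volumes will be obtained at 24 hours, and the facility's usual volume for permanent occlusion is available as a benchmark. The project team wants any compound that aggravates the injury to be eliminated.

**Decision rule.** The benchmark will not serve as a safety limit. Although removal at 2 to 4 hours matches permanent occlusion, removal at 6 hours gives about 1.5 times that volume, which could eliminate harmless candidates. As this finding is inconsistent across labs, we will verify it with concurrent, randomized permanent and 6-hour vehicle groups, read blind. No excess will be reported as additional tissue loss without an endpoint at 7 days or later. A candidate will be eliminated for harm only if its infarcts exceed those of the 6-hour vehicle group.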